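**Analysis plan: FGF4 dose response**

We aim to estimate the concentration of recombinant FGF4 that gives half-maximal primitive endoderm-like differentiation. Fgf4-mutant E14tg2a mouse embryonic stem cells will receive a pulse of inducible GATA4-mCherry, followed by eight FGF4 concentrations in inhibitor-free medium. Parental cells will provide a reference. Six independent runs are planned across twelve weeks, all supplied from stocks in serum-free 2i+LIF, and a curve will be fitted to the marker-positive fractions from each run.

Twelve weeks of serum-free stock culture is the weak point in this design. These mutants are known from bench experience to multiply much more slowly during long-term growth in serum-free 2i+LIF. The cause is unknown and there is no firm figure for onset, so following the parental schedule risks losing doses or whole runs for lack of cells.

Mutant stocks will therefore receive 10% fetal bovine serum in their 2i+LIF from the first passage. We choose this as a workable option, with no claim that it is optimal. Although recombinant FGF4 restores differentiation in the assay medium, that does not establish that it would sustain growth in 2i+LIF, and we will not rely on it for maintenance.

We will bank early and size each expansion from counts. For N cells after k passages, we will seed at least N/F^k, where F is harvested divided by seeded cells, assuming constant F and complete replating.

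Residual serum effects could influence the curves. Every run will therefore use parental references with the same serum history, and both lines will leave serum at least one day before the pulse.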